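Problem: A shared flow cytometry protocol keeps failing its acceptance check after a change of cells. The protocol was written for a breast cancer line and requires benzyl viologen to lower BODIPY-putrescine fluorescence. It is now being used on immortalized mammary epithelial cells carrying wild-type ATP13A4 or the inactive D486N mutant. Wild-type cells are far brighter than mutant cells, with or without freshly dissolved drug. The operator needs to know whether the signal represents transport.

Interpretation: The gap between wild type and mutant supports ATP13A4-dependent transport. The acceptance check is at fault, because inhibition of native uptake by benzyl viologen in one line need not carry over to ATP13A4 overexpressers in another. Remaking the stock again is unlikely to help.

Correction: Rewrite the blocking step as a 30-minute preincubation with 10 µM MGBG, the competing spermidine analog methylglyoxal bis(guanylhydrazone). Follow it with two hours in 1 µM probe, then wash and acquire. Include vehicle and drug wells for wild-type, mutant and parental cells. After removing background, calculate:

Fraction blocked = 1 − (wild-type MGBG − mutant MGBG)/(wild-type vehicle − mutant vehicle).

Accept runs in which wild-type fluorescence falls, the control lines hold steady and the cells remain viable. Do not require complete inhibition.

Cautions: Avoid substituting excess unlabeled spermidine or spermine, since about 1 µM can halve overexpresser viability within a day. MGBG has other targets, and its use in overexpressers rests on a single cell background. Pilot it beside benzyl viologen whenever the protocol moves to different cells.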